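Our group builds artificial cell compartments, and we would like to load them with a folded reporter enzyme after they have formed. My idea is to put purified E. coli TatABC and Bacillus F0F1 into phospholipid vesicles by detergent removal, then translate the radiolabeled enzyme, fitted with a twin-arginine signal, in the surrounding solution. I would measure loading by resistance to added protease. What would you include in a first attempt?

Include MPIase purified from E. coli. Tat apparently uses this glycolipid to gather cargo at the membrane, and compartments containing only phospholipids, translocase and ATPase will import almost nothing.

Form your vesicles from octyl glucoside, then fuse them with liposomes carrying MPIase and dioleoylglycerol, which limits spontaneous insertion and steadies the proton motive force. Aim for 5% of each relative to final phospholipid. If the carriers contribute a fifth of that phospholipid, they need 25% of each. Freeze, thaw and sonicate the mixture three times, then extrude at 0.4 µm.

Translate with the compartments present, maintaining Mg-ATP with a regenerating system. After proteinase K treatment, express protected cargo as a fraction of input, allowing for gel loading. Count cargo that retains its signal, as you have supplied no peptidase.

Folded enzymes can resist protease unaided, so verify complete digestion in detergent. Add twin-lysine and Tat-free controls. Yields will probably be low, and evidence covers only two substrates, so test your cargo with and without MPIase before scaling up.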